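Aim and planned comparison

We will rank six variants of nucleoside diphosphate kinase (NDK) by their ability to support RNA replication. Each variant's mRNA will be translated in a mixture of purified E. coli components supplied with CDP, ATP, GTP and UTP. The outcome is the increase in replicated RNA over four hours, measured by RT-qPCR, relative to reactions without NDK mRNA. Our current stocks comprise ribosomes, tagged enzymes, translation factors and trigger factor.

All comparisons will use mixture lacking trigger factor, because this dispensable chaperone can retain host NDK despite stringent repurification. That background could make inactive variants resemble active ones, and subtraction cannot recover a masked difference. Other tagged proteins will undergo two stringent affinity passes, and ribosomes two salt and detergent washes. We accept lower translation yield and will check expression in less purified mixture. Since supporting evidence comes from one laboratory, ranking will begin only after we assay residual activity against a blank and NDK standards and confirm that wild-type mRNA stimulates replication.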